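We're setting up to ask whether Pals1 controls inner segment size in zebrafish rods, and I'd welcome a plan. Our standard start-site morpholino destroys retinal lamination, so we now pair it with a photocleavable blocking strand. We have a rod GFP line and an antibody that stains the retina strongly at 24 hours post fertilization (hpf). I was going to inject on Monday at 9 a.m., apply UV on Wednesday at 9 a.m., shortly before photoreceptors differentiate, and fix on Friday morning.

Move the UV to Tuesday at 3 p.m., which is 30 hpf. Wednesday morning is only four hours ahead of differentiation at about 52 hpf, and your antibody shows that Pals1 is plentiful long before that. Stopping translation leaves this stock in place, so the rods could look normal even if they depend on it. Allow about 22 hours for release, binding and decay. Lamination will still be unfinished, but leftover Pals1 will probably sustain it.

Anneal the strands at about 1:1, and confirm that your exposure, given at 5 hpf, reproduces the standard morphant. Since the best lead is not well established, split a clutch among 24, 30, 36 and 42 hpf. Adopt the latest time that clearly affects the rods while preserving the layers. Stain a few embryos from each group at 52 hpf, and disregard any negative result where Pals1 persists.

On Friday, fix injected siblings that never saw UV along with the rest. Report rod counts with your inner segment measurements, because half or more of the rods may be missing.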